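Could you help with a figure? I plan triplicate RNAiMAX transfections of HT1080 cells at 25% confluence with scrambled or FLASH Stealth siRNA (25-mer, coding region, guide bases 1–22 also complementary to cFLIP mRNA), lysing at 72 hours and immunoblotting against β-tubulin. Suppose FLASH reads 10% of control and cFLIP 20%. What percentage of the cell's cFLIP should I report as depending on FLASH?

Reading a knockdown as evidence of dependence assumes that the siRNA acts directly on only one of the two transcripts. That is usually reasonable for a sequence unique to its target, where unintended matches are short and their effects often modest. Your sequence lacks that property.

Guide bases 1–22 cover the seed, the cleavage site opposite bases 10 and 11, and essentially all the pairing that Argonaute uses. The last three bases offer little protection, and Stealth chemistry, which chiefly suppresses passenger-strand activity, cannot make the guide distinguish two matching targets. You should therefore expect cFLIP mRNA to be cut directly.

Could that explain a fall as large as 80%? Easily, since that is an ordinary on-target knockdown, and cFLIP protein turns over within hours, well inside your 72. FLASH might also support cFLIP levels, but you could get these same blots if it contributed nothing. Neither the scrambled control nor tubulin separates those possibilities.

I wouldn't report any percentage as FLASH-dependent. The figure can say only that this siRNA lowered FLASH by 90% and cFLIP by 80%, with direct silencing the likeliest explanation for both. Repeat with at least two FLASH siRNAs lacking cFLIP complementarity, including seed matches, and confirm comparable FLASH depletion. Any cFLIP loss that persists, and is reversed by siRNA-resistant FLASH, is the effect to quantify. With the present siRNA, I would expect cFLIP to stay low even when FLASH is restored.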